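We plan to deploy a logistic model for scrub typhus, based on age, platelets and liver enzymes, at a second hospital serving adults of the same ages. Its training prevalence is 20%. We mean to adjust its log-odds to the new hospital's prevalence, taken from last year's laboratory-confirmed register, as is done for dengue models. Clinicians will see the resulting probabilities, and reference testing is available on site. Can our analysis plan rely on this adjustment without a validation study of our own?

No, the plan will include a local validation. The adjustment improves fit in roughly seven dengue transfers out of ten when prevalence comes from the whole population being scored. That benefit has not been established for another disease or for earlier records, and this project involves both.

**Patients.** We will enrol at least 100 consecutive eligible adults and obtain a confirmed diagnosis for each, regardless of score. To estimate prevalence π within a 95% margin d, we need n = 3.84π(1 − π)/d² patients. We will aim for 400, which gives about ±5 percentage points.

**Prevalence.** We will count confirmed cases among these patients. We will not substitute expectation-maximisation or the mean prediction, since figures drawn from a transferred model's scores can be far from the truth.

**Baseline.** We will record each unadjusted prediction p and plot observed disease frequency against predicted probability.

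**Adjustment.** The first correction to try is logit(q) = logit(p) + logit(π) − logit(0.20), where q is the adjusted probability and logit(x) = ln[x/(1 − x)]. We will evaluate one version with the register's prevalence and another with current prevalence.

**Comparison.** We will use ten-fold cross-validation, calculating current prevalence from nine folds and applying it to the tenth. For each version, we will sum deviance (−2 × log-likelihood) over the held-out patients and draw a calibration plot. An adjustment will be retained only if its deviance is below that of the unadjusted model.

**Remaining miscalibration.** If predicted and observed frequencies still disagree, we will first try refitting an intercept and slope on logit(p), using the same folds.

**Release.** Until diagnoses are available, outputs will be marked as uncalibrated. Clinicians will then receive the version with the lowest held-out deviance, together with its calibration plot.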